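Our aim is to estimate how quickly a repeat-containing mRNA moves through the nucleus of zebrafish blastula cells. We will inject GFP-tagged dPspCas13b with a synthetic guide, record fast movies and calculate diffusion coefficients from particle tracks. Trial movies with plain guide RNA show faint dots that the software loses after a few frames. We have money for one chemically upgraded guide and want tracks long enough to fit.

Start from what makes a track. A particle is detected when the protein gathered on one RNA outshines the free protein around it. Faint particles drop out, leaving short tracks and a sample biased toward bright, slow objects. Adding dPspCas13b raises the background, so the better route is to make more of the existing protein useful.

That requires an intact guide whose direct repeat the protein can recognize. Terminal chemistry can help a guide persist, which suggests modifying both ends. But the repeat occupies the 3′ end of a PspCas13b guide, and Cy3 there can remove labeling entirely. Only the 5′ spacer end is free.

It follows that you should buy a guide with 5′ Cy3, 2′-O-methyl phosphorothioate on the first three spacer nucleotides, or both, and an untouched repeat. Each option improves contrast over plain RNA.

The mechanism is unproven, and other repeat modifications may be harmless. Verify the gain against your plain guide and a non-targeting control, confirm particle identity by single-molecule FISH, and then fit tracks from the GFP channel.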